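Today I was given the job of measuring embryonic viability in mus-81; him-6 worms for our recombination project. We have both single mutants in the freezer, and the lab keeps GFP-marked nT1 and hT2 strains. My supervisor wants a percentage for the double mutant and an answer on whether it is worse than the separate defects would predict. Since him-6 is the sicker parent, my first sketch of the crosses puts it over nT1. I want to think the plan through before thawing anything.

I should change that sketch to mus-81/hT2; him-6. It is tempting to think the choice is irrelevant because I only score animals without a balancer, but its influence can outlast it. Starting from nT1, I would probably see every egg die and mistake that for the genotype's true effect, however many I counted. Starting from hT2, I should see nearly a fifth hatch. The same goes for slx-1; him-6.

I will outcross each mutation four or more times and freeze the finished strain early, given the genome instability of him-6. Only non-green L4 daughters of green mothers will go into the assay, since viability wanders in subsequent generations. My measure is hatched eggs over eggs laid. My benchmark is the two single-mutant viabilities multiplied, probably a little over a third, and falling well below it means a synthetic reduction.

The balancer difference is unexplained and thinly documented, and background might contribute, so I want my own evidence. I will passage the homozygotes for several generations, confirm their genotype and repeat with a second allele. If nothing hatches, I will name the stock in my report and rederive the double from unbalanced heterozygotes before claiming complete lethality.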